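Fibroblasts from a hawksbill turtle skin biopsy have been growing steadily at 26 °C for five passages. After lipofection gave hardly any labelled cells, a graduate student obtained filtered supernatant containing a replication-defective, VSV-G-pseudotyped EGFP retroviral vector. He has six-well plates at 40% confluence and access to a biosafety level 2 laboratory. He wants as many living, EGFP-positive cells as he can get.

Question 1. Why should he not simply add vector and put the plates back?

Answer. The temperature that suits turtle cell growth gives poor delivery by a mammalian retroviral vector, possibly because its enzymes need more warmth. Sea turtle fibroblasts can withstand a night at 37 °C, which may bring the labelled share to roughly a third.

Question 2. What procedure follows from this?

Answer. He should give each well 2 mL of equal parts supernatant and complete medium, containing 4–8 µg/mL polybrene. After 12–20 hours at 37 °C in humidified 5% CO₂, he should substitute 2 mL of fresh medium and move the cells back to 26 °C for good. He can assess EGFP around day three and again between days five and seven.

Question 3. How can he check that this suits hawksbill cells?

Answer. The evidence is narrow, so he should first test 26, 30 and 37 °C in replicate, keeping batch, dose and duration fixed. Wells lacking vector, with and without polybrene, will separate chemical damage from heat damage at each temperature. He should pick the condition with the most healthy green cells that continue to multiply.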